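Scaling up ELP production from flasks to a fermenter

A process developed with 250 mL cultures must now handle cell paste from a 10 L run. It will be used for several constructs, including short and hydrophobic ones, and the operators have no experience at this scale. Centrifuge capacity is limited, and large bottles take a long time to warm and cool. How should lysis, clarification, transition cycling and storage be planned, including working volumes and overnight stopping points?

I would freeze the paste in portions, process one first, and use the first precipitation to shrink the volume. Expect roughly 100 to 300 g of wet paste from a simple batch run, or a kilogram or more from fed-batch. Freeze flat bags of 50 to 100 g at -80 °C, and rehearse each construct on 5 to 10 g.

Resuspend at about 5 mL per gram in cold, low-salt buffer. Homogenize for two or three passes at 800 to 1,000 bar, cooling between passes, because hydrophobic ELPs can aggregate and be lost with the debris. Sonication on ice suits portions up to about 200 mL. Titrate neutralized polyethyleneimine on small samples, usually to 0.2 to 0.5%, to remove DNA, checking that acidic constructs stay soluble. Clarify at about 15,000 g for 30 minutes at 4 °C.

Trigger the transition with salt to avoid heating large bottles. Try 1 to 3 M NaCl at room temperature, or 0.4 to 1 M ammonium sulfate for short, hydrophilic constructs, keeping these concentrated because dilution raises their transition temperature. Use the lowest amount that works. Spin at 10,000 to 15,000 g for 20 minutes in a rotor at room temperature, collecting successive loads in the same bottles. Dissolve in cold buffer at a fifth to a tenth of the lysate volume, then spin cold. Hydrophobic constructs may need cold water and several hours. Two or three further cycles should fit in 50 mL tubes. If centrifuge capacity still limits you, try collecting the aggregates by microfiltration.

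Short, hydrophobic ELPs, such as 20 leucine repeats, can stay aggregated on cooling and be lost in the cold spin. This may not hold in every lab, so check that pellet during the rehearsal. For affected constructs, precipitate one load at a time, chill pellets immediately, stay below roughly 0.4 mg/mL where practical, and bath sonicate on ice for 30 minutes before cold spins and after thawing. If volumes become unmanageable, purify His-tagged versions by metal affinity in 8 M urea.

Harvest on day one, lyse through to the first precipitation on day two, and finish cycling on day three. Stop overnight with frozen paste or pellets redissolving at 4 °C, never with crude lysate. Store aliquots at -80 °C, or dialyze into water and freeze-dry.

Have operators measure temperature in the liquid and keep every fraction until a copper-stained gel locates the product.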